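Rinsing a seedling root is supposed to remove stray bacteria before the colonizers are counted. I've been reading that it also strips thick biofilms made by clumping Bacillus strains. An excellent colonizer can look mediocre because much of it stays in the wash.

Filtering sequence reads has a similar catch. In food surveys using the gene gyrB, many species show up mainly through a related gene, parE. Rejecting those reads leaves a tidy profile that undercounts them. Both procedures treat every sample alike, yet take far more from some than from others.

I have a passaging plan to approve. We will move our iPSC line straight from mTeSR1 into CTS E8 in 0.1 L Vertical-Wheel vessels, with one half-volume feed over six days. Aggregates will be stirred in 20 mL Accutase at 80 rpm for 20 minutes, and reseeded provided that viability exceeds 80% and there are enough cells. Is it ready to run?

An unchanged collection method needn't collect the same share of a changed culture. Stirring corresponds to the root rinse, and viability to the filtered profile, since lysed cells vanish from its denominator. With plenty of expansion, we could meet both criteria while destroying most of the crop. I can restore rejected reads, but I can't count lysed cells afterwards.

So it isn't ready. Following a medium switch, these harvests can lose 30–70% while viability stays in the eighties. Shear sensitivity is the likely reason, because equally long unstirred digestion yields far more.

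I'll add a 3 mL sample, drawn at 40–60 rpm before settling. Its pellet gets 1 mL Accutase at 37°C for 20 minutes, a flick every five, and trituration only at the end. Triplicate counts, divided by three for concentration and multiplied by the remaining culture volume, give the total against which to judge the harvest. Replicate mTeSR1 harvests will set the limit, and I'll approve the switch once recovery, expansion and morphology hold for three passages.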